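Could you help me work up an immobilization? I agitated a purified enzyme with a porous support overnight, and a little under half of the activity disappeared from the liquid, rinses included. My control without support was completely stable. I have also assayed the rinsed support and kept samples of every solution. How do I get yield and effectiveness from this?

Measure protein in your saved samples first. Agitation with a support can inactivate enzyme that remains dissolved, which your control cannot detect. Counting that loss as binding could roughly double your yield and halve your effectiveness, although the size depends on the system.

Blank against buffer shaken with support, and rule out precipitate. Bound protein is starting protein minus protein in the supernatant and rinses. Divide it by starting protein for yield. For effectiveness, divide the support's activity by the product of bound protein and starting specific activity (U/mg).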